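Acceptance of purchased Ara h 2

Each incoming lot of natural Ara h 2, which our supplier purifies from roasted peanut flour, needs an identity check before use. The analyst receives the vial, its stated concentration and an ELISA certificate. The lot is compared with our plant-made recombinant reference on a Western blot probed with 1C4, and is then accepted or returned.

Reduce the lot before blotting it. Otherwise 1C4 may show the reference clearly and miss authentic natural protein altogether, causing a good lot to be returned. The ELISA certificate and the disulfide-rich fold are no grounds for skipping DTT.

1. Combine three parts sample with one part 4× buffer (200 mM Tris pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol, trace bromophenol blue). This step matters most for detection.
2. Prepare DTT-free partners, because the supporting evidence is only qualitative and these check it for each lot.
3. Hold at 95 °C for 10 minutes to denature. Load 2 µg per well, separating the sets to limit DTT carryover.
4. Stain a duplicate gel with Coomassie to establish that protein is present.
5. Probe the nitrocellulose with 1C4 (1:1,000), then alkaline phosphatase anti-mouse (1:5,000) and BCIP/NBT to reveal binding.
6. Pass identity on a reduced doublet near 16–18 kDa, even with a blank DTT-free partner. Do not judge concentration against the reference, since the two forms may bind differently.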